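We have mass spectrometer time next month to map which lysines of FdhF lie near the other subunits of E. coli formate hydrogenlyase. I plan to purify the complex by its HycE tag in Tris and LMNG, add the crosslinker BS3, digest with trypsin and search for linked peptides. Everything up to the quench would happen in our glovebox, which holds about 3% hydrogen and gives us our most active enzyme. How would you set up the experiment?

Move the whole preparation into air, from breaking the cells through the BS3 reaction. Keep growing the cultures fermentatively. Under hydrogen, the purified complex has excellent activity but almost no FdhF, so you would collect links among the Hyc subunits and miss the ones you want. Crosslinker added at the end cannot capture a subunit that has already washed away.

Replace Tris, which consumes BS3, with 20 mM HEPES pH 7.5, and include 200 mM NaCl and 1 mM DTT. After LMNG extraction and nickel capture, gel-filter without imidazole and collect the earlier main species. Confirm on a small batch that FdhF survives the buffer change. Its 80 kDa band should co-elute with the Hyc proteins and be verified by mass spectrometry. Expect less than one copy per complex, and size the full preparation from that yield.

Then crosslink and look for FdhF links to HycB and HycF. Hydrogen uptake will be around 20-fold lower, which is acceptable here. Attribute the links to air-exposed enzyme, and interpret any near the [NiFe] site or membrane junction cautiously.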